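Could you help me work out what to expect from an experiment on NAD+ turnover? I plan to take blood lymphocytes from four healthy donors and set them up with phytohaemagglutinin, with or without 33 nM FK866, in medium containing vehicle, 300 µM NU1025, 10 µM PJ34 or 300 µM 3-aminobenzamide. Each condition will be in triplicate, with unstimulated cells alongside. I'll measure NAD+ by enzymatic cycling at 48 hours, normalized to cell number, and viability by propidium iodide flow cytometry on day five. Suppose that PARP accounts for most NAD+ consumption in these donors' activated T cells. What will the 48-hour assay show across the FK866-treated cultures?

Let's draw the NAD+ pool as a tank. FK866 closes the main inlet, nicotinamide salvage, so the level at 48 hours depends on how fast it drains. If PARP is the largest drain, inhibiting it slows the fall, while CD38, sirtuins and dilution by growth continue.

We should ask whether the cultures differ in anything else. If the PARP inhibitors prevented activation, we would be comparing resting cells with blasts, and NAD+ could be spared for that reason. They may dampen proliferation, particularly PJ34 at 10 µM, but to explain the result all three chemically distinct compounds would have to hold most cells near rest. That is unlikely against a stimulus as strong as phytohaemagglutinin. We can check by comparing scatter and cell counts in the inhibitor-only wells with those of the stimulated and unstimulated controls.

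Next, does dividing by cell number cancel everything? Blasts hold more NAD+ than small cells, and dead cells contribute a count with almost none. However, 48 hours should precede most FK866-induced death, and modest size differences are unlikely to mimic or hide a severalfold change. Expressing each FK866 culture relative to its matching inhibitor-only culture also accounts for much of any baseline shift.

So we expect stimulated cells given FK866 alone to have the lowest NAD+, and those also given NU1025, PJ34 or 3-aminobenzamide to retain clearly more. Rescue should be partial, because the other drains remain and inhibition is incomplete, probably most so with 3-aminobenzamide. As a rough illustration, if FK866 leaves 5% and an inhibitor halves the first-order loss rate, about 22% remains. Unstimulated cells should lose proportionally less NAD+ and gain less from the inhibitors, and better NAD+ retention in stimulated cultures should broadly predict better viability on day five.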